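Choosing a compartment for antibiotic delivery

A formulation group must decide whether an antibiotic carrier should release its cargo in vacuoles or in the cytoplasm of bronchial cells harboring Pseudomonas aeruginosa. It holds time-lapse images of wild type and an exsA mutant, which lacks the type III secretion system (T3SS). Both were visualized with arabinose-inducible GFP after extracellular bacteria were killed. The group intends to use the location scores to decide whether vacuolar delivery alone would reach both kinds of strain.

These scores could wrongly favor vacuolar delivery. Arabinose induction of the GFP plasmid can lower effector secretion, leaving fewer wild-type bacteria to spread in the cytoplasm. The null mutant is vacuolar with or without induction. Agreement between the strains may therefore come from labeling, and should be tested before a carrier is chosen.

1. Assign labels by secretion competence. This step matters most. Wild type, and any effectorless derivative, receives a T3SS-promoter GFP reporter instead of the inducible plasmid. The exsA mutant cannot express that reporter and retains inducible GFP.

2. Assess the old label. Compare the proportion of invaded cells with cytoplasmic spread for wild type under each label. Separately, prepare four wild-type cultures covering the presence and absence of the inducible plasmid and of arabinose. Stimulate with 2 mM EGTA and compare precipitated supernatant proteins by gel, adjusting for culture density. Retain the old scores only if spread and secretion are both intact. Viability, brightness and host death are inadequate substitutes.

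3. Infect fresh cells at a multiplicity of 10. After 3 hours, supply medium containing propidium iodide and 200 µg/mL amikacin.

4. Between 3.5 and 3.75 hours, add one volume of 10% L-arabinose to nine volumes of medium in the null mutant's wells.

5. Record hourly from 4 to 20 hours. Classify location in invaded, propidium iodide-negative cells, without comparing intensity across promoters.

6. Apply inside/outside antibody staining to parallel fixed wells. A delivery decision concerns the entire population, and the reporter undercounts vacuolar bacteria because it misses those with the T3SS off.

Substantial cytoplasmic spread would argue against relying on delivery confined to vacuoles. The old scores cannot simply be rescaled, because evidence from a single background and construct establishes only the likely direction of the error.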